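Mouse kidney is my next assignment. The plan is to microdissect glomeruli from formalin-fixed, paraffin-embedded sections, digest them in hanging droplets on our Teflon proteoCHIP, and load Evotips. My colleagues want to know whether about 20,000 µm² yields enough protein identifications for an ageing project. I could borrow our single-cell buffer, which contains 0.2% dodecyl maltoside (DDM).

A quick run in that buffer could have me reporting that we need more tissue when we really need less detergent. Breast cancer regions handled this way give their highest protein and peptide counts without DDM, lose some at 0.02%, and lose more at 0.2%. That doesn't settle kidney, and results differ across labs, so I'll start without it and check.

Each sample gets 13 µL of 25 mM triethylammonium bicarbonate. The chip goes upside down over a 96-well plate from the −20 °C freezer, spends 40 minutes on an open 90 °C block, and cools for five. Digestion takes an hour, hanging at 37 °C, with 2.5 µL of DDM-free trypsin/Lys-C at 5–10 ng/µL. I'll stop it with 1 µL of 10% formic acid and spin into conditioned Evotips.

Alongside five such samples, I'll prepare five matched ones with 0.02% DDM, then compare proteins, peptides and podocyte protein counts from separate searches. I'll recommend the detergent-free recipe unless DDM wins on what we need by more than the replicates vary.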